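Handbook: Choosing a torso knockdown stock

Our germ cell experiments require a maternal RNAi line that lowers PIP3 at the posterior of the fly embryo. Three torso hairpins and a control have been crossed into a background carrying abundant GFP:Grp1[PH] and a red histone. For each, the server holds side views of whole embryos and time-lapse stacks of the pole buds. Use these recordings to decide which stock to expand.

Ranking by polar brightness could discard your best hairpin. Without Torso, this sensor can remain enriched and even spread, perhaps by binding other lipids.

1. Divide mean membrane by mean cytoplasmic intensity in each bud, then average per embryo, to measure local recruitment.
2. Align the time courses on cycle 10 metaphase and compare there, because a decrease may be invisible 150 seconds earlier.
3. Choose the line furthest below the control, and confirm it in fresh embryos, since evidence for this timing is limited.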